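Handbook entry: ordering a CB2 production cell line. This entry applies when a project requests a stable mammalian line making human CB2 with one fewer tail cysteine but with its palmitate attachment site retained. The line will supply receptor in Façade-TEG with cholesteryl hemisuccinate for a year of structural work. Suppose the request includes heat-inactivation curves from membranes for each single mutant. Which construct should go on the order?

Most people would assign the palmitate to the cysteine whose replacement hurts most, then order a mutant that looks unharmed. In CB2, that can remove the very site they meant to keep. Serine at the palmitoylated position barely alters membrane stability but strongly destabilizes receptor in this detergent. A nearby substitution hurts in membranes and costs little after purification.

1. Purify wild type and all candidates before ordering, because the membrane curves cannot safely eliminate any.
2. Hold samples in the production detergent at 42 °C with 10 μM CP-55,940, collecting aliquots on ice. These conditions separate the variants.
3. Rank by G protein activation remaining divided by starting activation, so that unequal yields do not decide the order.
4. Establish the attachment site separately, since membrane stability does not reveal it. Tandem mass spectrometry of purified wild type and mutants, digested without reduction or alkylation, is a workable route. The linkage is labile, so a missing signal does not prove absence.
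5. Order the mutant that keeps the mapped site and lasts longest in detergent.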